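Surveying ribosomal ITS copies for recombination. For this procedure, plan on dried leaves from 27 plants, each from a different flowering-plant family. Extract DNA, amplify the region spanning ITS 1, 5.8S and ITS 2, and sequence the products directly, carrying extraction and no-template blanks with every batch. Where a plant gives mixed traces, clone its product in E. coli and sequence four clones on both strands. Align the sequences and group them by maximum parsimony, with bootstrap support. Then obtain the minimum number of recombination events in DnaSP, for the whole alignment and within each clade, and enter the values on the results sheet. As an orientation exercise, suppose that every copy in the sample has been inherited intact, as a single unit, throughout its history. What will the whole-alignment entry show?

DnaSP obtains its minimum number of recombination events, Rm, from the four-gamete test. It looks for pairs of two-state sites at which all four combinations occur, then counts the fewest breakpoints needed to account for those pairs. This demonstrates recombination only if each site has mutated just once. A repeated substitution or a reversal can supply the fourth combination on a strictly branching tree.

Would repeats be common enough to matter here? Among closely related copies they might be rare, but these plants span 27 families, many separated for roughly 100 million years or more. ITS 1 and ITS 2 evolve quickly, and over such distances many of their few hundred sites will have changed several times. Uncertain alignment of the spacers adds further conflicts. Even after sites with gaps or more than two states are excluded, many incompatible pairs should remain.

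Clean blanks and sequencing both strands cannot remove these patterns, because the substitutions are real. Within-clade values should be lower, although clades joining different families have the same problem. Evidence of recombination would require comparing closely related copies, or exceeding the Rm obtained from sequences simulated on the same tree with realistic substitution rates and no recombination.

The whole-alignment entry will therefore be well above zero, plausibly in the tens as a rough estimate, even though the true number of recombination events is zero.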